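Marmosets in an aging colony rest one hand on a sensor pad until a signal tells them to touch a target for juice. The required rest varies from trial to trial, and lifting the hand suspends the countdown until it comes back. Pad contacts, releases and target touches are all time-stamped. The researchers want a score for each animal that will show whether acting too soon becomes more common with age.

An early target touch requires two things: the animal launches a reach, and it fails to cancel. Let L be premature launches per trial and p the fraction completed. Early touches then occur at rate Lp, while canceled reaches occur at rate L(1 − p).

It follows that touches alone cannot determine L. If older animals launch more reaches but cancel most of the extra ones, Lp barely moves. Whenever p is small, most of the events also go uncounted.

We therefore need both terms. Count pre-signal lifts followed by a quick return without a target touch, and separately count pre-signal touches. Exclude contact flicker and long breaks with thresholds set blind to age. Divide each count by the animal's trials, omitting correction trials and allowing multiple lifts per trial.

Short rests give little opportunity to launch early, so pooling them with long rests dilutes differences. Define the two categories in advance, and test age, category and their interaction for each outcome, accounting for sex and repeated measures.

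In rats, canceled responses are several times more numerous. That may not carry over to marmosets, so check the ratio and verify lifts on video.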